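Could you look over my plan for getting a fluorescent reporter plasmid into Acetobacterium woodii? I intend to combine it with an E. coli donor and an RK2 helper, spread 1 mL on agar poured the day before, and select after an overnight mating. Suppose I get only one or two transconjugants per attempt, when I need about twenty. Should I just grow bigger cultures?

Before scaling up, test your plates and spreading volume. In helper-assisted matings into Clostridium ljungdahlii, fresh agar and a large volume each reduce the transconjugants obtained from a given number of cells. Your plan has both, and bigger cultures would change neither.

Pour rich, antibiotic-free plates about two weeks ahead, and have them well dried and anaerobic on the day. Divide one mating mixture into equal halves. Spread one half in your usual 1 mL on day-old agar. Concentrate the other to 100 µL and spread it on an aged plate. Incubate, harvest and select both identically, then count transconjugants.

Is this sure to work? No. You can rely on the benefit in the C. ljungdahlii strain where it is established, but in A. woodii it is only worth a try, which is why your usual conditions run alongside. Matching the cell numbers and selection lets you judge the change fairly. Pour the plates today, and adopt the new conditions if they give you more transconjugants.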